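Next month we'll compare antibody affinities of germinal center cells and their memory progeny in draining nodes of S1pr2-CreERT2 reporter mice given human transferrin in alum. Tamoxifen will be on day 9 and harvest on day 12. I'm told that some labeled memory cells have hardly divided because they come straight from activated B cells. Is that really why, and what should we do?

That explanation is possible but unproven. Activated cells do get labeled, but background labeling or early germinal center exit could also contribute.

Little-divided cells can make up half of labeled memory and could distort your comparison. Labs' results conflict, so check yours. The label probably suffices if memory is mostly switched or CD80⁺ PD-L2⁺ and labeled activated cells are rare. Otherwise, sequence labeled IgD⁺ memory.

If many sequences are near germline, avoid bait, which can enrich little-divided cells. Clone highly divided memory using an H2B-mCherry dilution reporter, or try IgM⁻ IgD⁻ memory and confine your affinity conclusions to switched cells.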